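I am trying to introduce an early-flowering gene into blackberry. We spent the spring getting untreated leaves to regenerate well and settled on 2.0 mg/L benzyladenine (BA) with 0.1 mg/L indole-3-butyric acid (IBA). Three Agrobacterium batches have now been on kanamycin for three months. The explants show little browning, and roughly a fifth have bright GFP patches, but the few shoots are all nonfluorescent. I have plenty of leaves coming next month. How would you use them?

Bright patches without bright shoots arise when cells take up the gene and divide but fail to organize buds. Your spring work found hormones that suit untreated cells. Infected cells under selection may need others, for reasons that remain unknown. More bacteria are unlikely to fix that, and more IBA may fail where another auxin succeeds. I would spend the leaves on choosing the medium again under transformation conditions.

Keep your basal medium, leaf type and infection procedure, since they give lasting fluorescence with little damage.

Prepare matching grids for IBA and indole-3-acetic acid (IAA). In each, combine 1.5, 2.0, 2.5 and 3.0 mg/L BA with 0.1, 0.2, 0.3, 0.4 and 0.5 mg/L auxin. Keep those steps small, as the response may be narrow. Your present recipe serves as the control. BA at 2.5 with IAA at 0.4 mg/L is a lead from grapevine, but it is thinly supported, and blackberry needs its own grid.

Aim for 150 explants per combination, accumulated across batches on at least four plates. That gives about a 95% chance of seeing a shoot if the true rate is 2%.

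Leave every explant on its assigned combination from preculture through shoot formation, with no return to the old recipe. Wash with timentin after co-cultivation, then use 150 mg/L timentin and 50 mg/L kanamycin, renewed every two weeks. Given your nonfluorescent shoots, check that this suppresses uninoculated leaves.

Try two dark weeks followed by about four in light, and judge each medium by independent GFP-positive shoots per explant inoculated.

Give stunted buds about five weeks of darkness while still attached, then try rooting under selection with 0.05 mg/L naphthaleneacetic acid. Expect substantial losses. Report buds separately from plants verified by transgene PCR, a negative vir PCR and Southern blotting.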